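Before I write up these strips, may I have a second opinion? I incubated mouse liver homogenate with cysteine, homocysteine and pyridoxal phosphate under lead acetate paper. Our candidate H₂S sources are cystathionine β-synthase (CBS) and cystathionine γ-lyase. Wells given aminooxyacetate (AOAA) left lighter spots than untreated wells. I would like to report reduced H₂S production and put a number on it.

Lead acetate records sulfide production minus consumption. That matters for AOAA in bacteria whose apparent CBS is a sulfide-consuming cysteine synthase, because blocking it can increase staining. Mouse liver has true CBS and no CysK or CysM, so your usual reading holds.

Titrate AOAA in replicate wells with equal protein, keep spots unsaturated, and subtract blanks lacking homogenate. Confirm with methylene blue and report inhibition as 100 × (1 − treated / untreated). Call this AOAA-sensitive production, since the drug also inhibits the γ-lyase.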